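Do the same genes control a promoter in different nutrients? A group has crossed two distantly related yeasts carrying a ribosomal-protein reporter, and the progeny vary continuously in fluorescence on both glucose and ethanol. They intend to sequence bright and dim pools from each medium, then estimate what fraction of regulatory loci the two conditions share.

Neighboring alleles usually pass through meiosis together, so sorted pools report their combined effect. A neighbor keeps its parental pairing with probability 1 − R and switches with probability R. Its effect b therefore adds b(1 − R) − bR to the focal effect a, giving a + b(1 − 2R).

If b = −a on glucose but zero on ethanol, the locus shows 2Ra and a, respectively. With small R, a shared locus looks ethanol-specific. Extra sorting mostly amplifies this distorted picture. However, after n meioses, R ≈ r(n + 1)/2 for a small single-meiosis fraction r, so three meioses nearly double the hidden signal.

The group should therefore follow the first sporulation with two large, unselected rounds of random mating and sporulation, even at the expense of repeat sorts. In each medium, they should sort about 100,000 haploids of one mating type per size-corrected 5% tail, sequence them, and smooth signed G statistics over 40 kb. They can then compare peaks exceeding thresholds set from mock-sort controls.

Some masking will remain, and not every lab sees a benefit. Check replicate agreement within each medium before interpreting differences between media.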